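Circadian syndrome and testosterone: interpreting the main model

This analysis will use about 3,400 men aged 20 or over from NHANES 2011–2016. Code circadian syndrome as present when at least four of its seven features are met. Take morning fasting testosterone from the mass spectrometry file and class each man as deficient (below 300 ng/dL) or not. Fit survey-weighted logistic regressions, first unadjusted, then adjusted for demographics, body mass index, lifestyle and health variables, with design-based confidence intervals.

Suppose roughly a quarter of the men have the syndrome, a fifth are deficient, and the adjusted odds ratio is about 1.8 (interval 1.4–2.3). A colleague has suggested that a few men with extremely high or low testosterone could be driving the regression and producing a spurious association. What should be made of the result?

The regression sees testosterone only as deficient or not. A man at 20 ng/dL counts the same as one at 290, and a man at 1,500 the same as one at 310, so extreme values gain no extra leverage. With roughly 680 deficient men and 850 with the syndrome, a few such individuals could not plausibly produce this odds ratio, and the design-based interval already reflects the unequal survey weights.

The result therefore stands without trimming. Men with circadian syndrome have about 1.8 times the adjusted odds of testosterone deficiency (interval 1.4–2.3). Report this as a cross-sectional association, which does not establish which condition came first.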